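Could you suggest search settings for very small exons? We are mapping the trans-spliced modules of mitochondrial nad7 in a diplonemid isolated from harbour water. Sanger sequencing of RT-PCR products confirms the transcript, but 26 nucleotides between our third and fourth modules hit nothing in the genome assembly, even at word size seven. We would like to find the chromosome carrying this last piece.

Such gaps can arise when dense A-to-I and C-to-U editing alters a module's end so much that alignment stops early, even with small words. Test modules three and four before hunting another chromosome. In transcript orientation, take 40 genomic bases after three and 40 before four. Extend both without gaps, accepting only genomic A against cDNA G and genomic C against cDNA T as differences. If they account for the stretch, enlarge them and add no module; a few matching bases prove little. Otherwise, search all contigs and DNA reads with that same tolerance.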